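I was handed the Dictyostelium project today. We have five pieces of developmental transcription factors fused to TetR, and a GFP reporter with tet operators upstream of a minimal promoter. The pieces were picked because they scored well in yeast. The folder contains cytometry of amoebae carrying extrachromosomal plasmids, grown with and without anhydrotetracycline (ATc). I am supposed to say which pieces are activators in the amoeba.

My first thought is to subtract treated from untreated, but what does ATc actually remove? It takes the whole fusion off the operators, so I would be crediting each piece with anything TetR does unaided. In Plasmodium berghei, that can be essentially the entire signal. This is known for just one reporter design and could be negligible here, so I have to measure it. The yeast scores only give me a shortlist.

Above all, I need a TetR-only strain. I will integrate it and the fusions as single copies with identical locus, promoters and reporter, then check for similar protein levels. Wild type, a fusion without operators and constitutive GFP will run alongside, all at one growth stage, with and without drug.

From untreated means I will calculate (fusion − wild type) / (TetR-only − wild type), switching to fusion minus TetR-only if the denominator nearly vanishes. I will call a piece an activator only if it significantly beats TetR-only over independent experiments. Repression gets a separate plot.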